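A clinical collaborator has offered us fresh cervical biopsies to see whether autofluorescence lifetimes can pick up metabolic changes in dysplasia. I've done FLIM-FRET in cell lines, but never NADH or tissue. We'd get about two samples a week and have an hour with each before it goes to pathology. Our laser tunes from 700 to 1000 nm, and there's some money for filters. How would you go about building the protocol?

I'd build it around depth-resolved NAD(P)H imaging of intact epithelium, matched to histology. Normal cells change metabolism as they mature towards the surface, and loss of that gradient is your likeliest signal.

1. Agree on ethics, handling and orientation with pathology. Record acetic acid exposure and ask for biopsies before Lugol's iodine where possible, as it interferes optically. Ink only after imaging.
2. Use 750 nm with a 460/60 filter for NAD(P)H, and 890 nm with roughly 550/100 for FAD. Add a dichroic near 500 nm and good infrared blocking. At 890 nm, the blue channel shows collagen second harmonic signal, which locates the stroma.
3. Practise on cells, then spare animal tissue. Rotenone and antimycin A, about 1 µM each, should shorten the mean NAD(P)H lifetime, while titrated FCCP should lengthen it.
4. Before each biopsy arrives, measure the instrument response with urea crystals and check a lifetime standard.
5. Keep tissue moist in phenol-red-free, HEPES-buffered medium with glucose at 37 °C, epithelium facing the objective. Standardise and record the time since excision.
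6. Allow 10 minutes for mounting, 35 for imaging and 15 for handover. Try three sites at four depths, about 60 seconds each, then add FAD. Start near 10 to 20 mW at the sample and repeat the first field to check for damage or deterioration.
7. Fit two components, expecting about 0.4 ns for free and 2 to 3 ns for bound NAD(P)H. The signal is much dimmer than your FRET donors, so pool each cell's cytoplasm for several thousand photons, or use phasors when counts are low.
8. Report the bound fraction as apparent, since keratin fluorescence (about 1.5 ns) can pass for bound NAD(P)H even in a good fit. Staying at 720 to 750 nm reduces this without eliminating it. Keratin changes with maturation and dysplasia, so stain matched sections for it before calling a difference metabolic.

Treat the first five or so biopsies as a pilot. Sweep one field from 725 to 810 nm, with fibroblasts for comparison. A shift towards 1.5 ns only in the epithelium suggests keratin, so excite below where it starts. Then freeze the protocol. Seek paired normal tissue, analyse blind to diagnosis, and count patients as your replicates.

If you can't reach the basal layer from above, ask pathology whether you can image the biopsy's cut edge. That shows every layer at equal optical depth and is easier to match to sections.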